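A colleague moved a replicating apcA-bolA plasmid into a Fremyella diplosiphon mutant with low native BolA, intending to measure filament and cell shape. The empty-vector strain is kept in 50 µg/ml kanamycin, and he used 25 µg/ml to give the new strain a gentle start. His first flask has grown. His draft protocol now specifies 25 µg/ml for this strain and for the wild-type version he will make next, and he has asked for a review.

Approving 25 µg/ml now would mistake initial growth for long-term survival. A first culture can tolerate about four times the sustainable dose and lyse a few transfers later. For such a mutant, something near 6 µg/ml is more plausible, and for wild type the probable ceiling is 3.5. Stronger selection likely favors more plasmid copies and hence lethal amounts of BolA, a cost the empty vector never imposes. The protocol should be revised as follows.

1. Move some of the mutant culture today to about one fifteenth of the vector dose. Start the wild-type version at 3.5 µg/ml with a fallback near 2, and include low-dose plates when selecting it.

2. For each host separately, test 50, 25, 12.5, 6.3, 3.1 and 1.6 µg/ml. The lowest concentrations matter most and must not be dropped to save flasks. The mutant's answer cannot be transferred to a host that already makes more BolA.

3. Inoculate plasmid-free cells at every concentration to learn which ones still select.

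4. Continue all cultures through several subcultures. Centrifuge a sample at each transfer and examine the supernatant, where blue or pink phycobiliproteins reveal lysis.

5. Adopt a dose that supports repeated growth without lysis and keeps the plasmid. Should plasmid-free cells also grow there, rely on early passages and frequent plasmid checks instead of adding kanamycin.

6. Demonstrate elevated BolA by immunoblot against the empty-vector strain at the adopted dose. Weak selection can be enough for overexpression, but detecting the plasmid does not establish it. Use the same dose for the control in all shape comparisons.

The suggested concentrations rest on a narrow base of culture observations. Copy number has not been measured and plate doses are unsettled, so his own serial cultures should determine the final protocol.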